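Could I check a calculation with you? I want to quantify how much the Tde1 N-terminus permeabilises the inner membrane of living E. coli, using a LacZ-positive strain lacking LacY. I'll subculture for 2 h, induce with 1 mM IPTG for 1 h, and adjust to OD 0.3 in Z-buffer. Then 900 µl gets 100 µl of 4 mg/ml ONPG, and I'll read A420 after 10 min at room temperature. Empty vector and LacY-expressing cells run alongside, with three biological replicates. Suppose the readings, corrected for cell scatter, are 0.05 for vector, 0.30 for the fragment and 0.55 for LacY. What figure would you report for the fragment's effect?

The Miller assay was developed for cells opened with solvent or detergent, so that ONPG is freely available and colour measures enzyme quantity. Here the cells are deliberately left intact, making entry limiting. That suits the question, provided the Z-buffer contains no SDS or chloroform. The low vector reading shows that the buffer itself leaves the barrier largely intact.

The comparison also assumes similar LacZ content. Explaining the signal through enzyme alone would require roughly six times more in the fragment strain, which is implausible with identical induction. A toxic fragment would more likely lower it.

The LacY cells provide a transport-limited benchmark, so their signal cannot be treated as complete permeabilisation. That affects the label on the percentage, while leaving the arithmetic unchanged.

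The figure to report is a sixfold increase in ONPG hydrolysis over vector (0.30/0.05), equivalent to 50% of the LacY-dependent signal, from (0.30 − 0.05)/(0.55 − 0.05). Assuming a 1 cm path and no stop solution, the Miller-style activities are about 19, 111 and 204 units for vector, fragment and LacY. The 50% describes uptake relative to LacY and does not mean that half the cells are permeabilised.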